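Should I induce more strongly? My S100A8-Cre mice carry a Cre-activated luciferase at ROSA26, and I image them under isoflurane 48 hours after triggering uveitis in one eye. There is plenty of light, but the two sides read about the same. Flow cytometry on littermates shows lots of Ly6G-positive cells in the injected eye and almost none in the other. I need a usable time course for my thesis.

Leave the induction alone, because your flow data show that it works. The thing to change is the driver. Despite its reputation for neutrophil specificity, S100A8-Cre can give a false negative in live eye imaging. Luminous skin may drown out the eye, or neutrophil products may impair luciferase, but neither cause is established. To investigate, image both globes freshly removed and stripped of attached tissue. If they now differ, masking is likely.

For the time course, cross your reporter to LysM-Cre (Lyz2-Cre). You give up some specificity for better contrast, so retain the Ly6G panel to learn how much of the myeloid infiltrate is neutrophils.

Use one luciferin batch, wait ten minutes after injection, and image with pupils dilated and ears and snout shielded. Average three or four frames, starting at three minutes apiece. Subtract the healthy eye's flux from the injected eye's, then divide by that session's flux from fur on top of the head. This keeps a general brightening from passing as inflammation.

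This preference has had little testing. Before staking your thesis on it, check in a few mice that the score rises above both baseline and sham and follows your flow results.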